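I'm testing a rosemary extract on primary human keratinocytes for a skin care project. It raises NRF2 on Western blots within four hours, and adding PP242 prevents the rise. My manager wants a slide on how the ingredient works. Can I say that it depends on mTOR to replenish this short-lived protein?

Not yet, because even short-lived NRF2 can accumulate with mTORC1 inhibited. HEK293T cells can keep responding through Torin1, rapamycin or starvation while PP242 stops them, probably through another target. Support is thin and varies by lab, so check your keratinocytes.

Measure the extract's normalized NRF2 increase over baseline under each of those treatments and vehicle. Above all, include Torin1 at a dose that lowers phospho-S6K and phospho-4E-BP1 as much as PP242. If both prevent the increase, pursue mTOR genetically. If Torin1 doesn't, your slide should say "probably off-target."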